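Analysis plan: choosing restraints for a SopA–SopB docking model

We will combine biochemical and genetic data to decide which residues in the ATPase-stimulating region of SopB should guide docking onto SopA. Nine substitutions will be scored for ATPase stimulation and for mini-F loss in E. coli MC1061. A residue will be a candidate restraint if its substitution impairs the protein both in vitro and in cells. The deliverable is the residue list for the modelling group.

The cellular criterion will be loss measured with sopAB supplied in trans. At the native mini-F locus, poor ATPase stimulators raise loss only slightly, whereas supply from a separate plasmid at about tenfold the native level raises it hundreds of times. Filtering on native-locus loss would therefore discard the very residues the model needs.

Each operon will be expressed from the lac promoter on a pSC101 vector in this LacI-free host. The test mini-F will carry sopC without sopAB or functional ccdB. Cultures will grow in supplemented M9 glycerol without mini-F selection, and retention will be scored by replica plating in at least three assays, with wild-type and partition-free controls. SopA immunoblots will document expression.

For each assay, we will regress the natural logarithm of the retaining fraction on generations and convert the slope b to a loss rate, 1 − exp(b). Native-locus rates will be obtained in parallel and reported as natural plasmid stability.

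The modellers will receive every residue whose substitution lowers stimulation and reproducibly raises trans loss, ordered by that loss, including those with near-normal native-locus rates.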